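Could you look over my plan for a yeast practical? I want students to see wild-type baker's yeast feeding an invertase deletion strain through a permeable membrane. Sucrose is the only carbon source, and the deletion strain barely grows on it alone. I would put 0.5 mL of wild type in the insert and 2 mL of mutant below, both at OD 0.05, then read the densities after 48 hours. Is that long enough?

Settle the layout first. Your mutant fraction, its density times volume divided by that product summed over both strains, is 0.8. Mutants drain sugar without paying for invertase. In Bacillus on protein, that fraction can stop both strains growing measurably, even across a membrane. Swap compartments to get 0.2.

Findings differ among organisms, however, and some mixtures catch up with or outyield pure producers. Keeping one layout, pilot 0, 20, 50 and 80% mutants at several sucrose concentrations. Follow total yield to each plateau before choosing the class's reading time, since 48 hours could make delay look like failure.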